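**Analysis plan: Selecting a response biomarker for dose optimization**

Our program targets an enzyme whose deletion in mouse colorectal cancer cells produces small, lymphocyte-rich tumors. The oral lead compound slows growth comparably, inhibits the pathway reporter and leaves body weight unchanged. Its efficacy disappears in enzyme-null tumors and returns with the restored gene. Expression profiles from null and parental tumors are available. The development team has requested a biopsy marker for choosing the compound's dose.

The customary approach would be to turn the knockout's immune signature into a dosing marker, but this assumes that the compound recruits leukocytes too. An oral drug exposes the host's immune system, and can pass every control above while acting differently. Acriflavine, for example, can cut tumor leukocytes by about half and remain effective without T and B cells, although deleting Ago2 roughly triples leukocytes and relies on adaptive immunity. If our lead behaves similarly, an immune marker could rank effective doses worst.

Marker selection will therefore follow four stages.

First, we will review the lead's secondary activities, flagging anything that injures proliferating cells as a reason to allow for reduced infiltration.

Second, and most importantly, we will establish what each benefit depends on. Null and parental tumors, and compound and vehicle treatment, will be compared in both intact and Rag2-deficient animals. Each comparison yields R, defined as mean intervention volume over mean control volume. A model of log volume will test the interaction between intervention and host. Movement of R toward 1 in deficient animals means that adaptive immunity is needed. An equally low R means that it is unnecessary, leaving an innate contribution open.

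Third, we will quantify total CD45+ cells and subsets per milligram near day five, to limit size effects, and at later harvests. A decrease will trigger counts in blood, spleen and compound-treated null tumors. Depletion at those sites would suggest activity outside the cancer cells' enzyme.

Fourth, we will adopt the immune signature only if compound and deletion agree on both host dependence and the direction of leukocyte change. Failing that, the signature will describe the genetic mechanism only, and a backup compound will be evaluated ahead of checkpoint combinations.

Such reversals are thinly documented and inconsistent across laboratories, so these measurements must be made in our colorectal model at the candidate doses.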